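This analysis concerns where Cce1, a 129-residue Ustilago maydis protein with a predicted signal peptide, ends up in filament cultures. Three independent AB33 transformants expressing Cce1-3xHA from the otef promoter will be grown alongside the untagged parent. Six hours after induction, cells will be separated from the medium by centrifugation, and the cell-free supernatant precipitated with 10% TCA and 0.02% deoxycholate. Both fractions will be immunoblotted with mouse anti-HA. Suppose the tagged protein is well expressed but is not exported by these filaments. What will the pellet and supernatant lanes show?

The pellet contains protein held inside the filaments or bound to their walls, while the supernatant contains protein released into the medium. Cce1 should contribute roughly 14 kDa and the triple HA tag another 3 to 4 kDa, with about 2 kDa lost if the signal peptide is cleaved. The untagged parent identifies any bands that the antibody recognises independently of the tag.

Retained protein could still reach the medium if cells broke open, and TCA would concentrate it along with everything else. To resemble secretion, however, this would require an appreciable share of the culture to lyse. Six hours after induction, AB33 filaments are young, growing cells with strong walls, and ordinary centrifugation does not rupture them. The acid is added only after the cells have been removed, so it cannot extract their contents. The few cells that die should release very little compared with what remains in the pellet, giving at most a trace on a long exposure. Lysis is therefore unlikely to change the reading.

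All three transformants should show a clear HA band at roughly 16 to 18 kDa in the pellet lanes, perhaps differing somewhat in intensity, and their supernatant lanes should be essentially blank. The parent should lack that band in both fractions. This pattern will be read as Cce1-3xHA being made but remaining cell-associated under these culture conditions.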